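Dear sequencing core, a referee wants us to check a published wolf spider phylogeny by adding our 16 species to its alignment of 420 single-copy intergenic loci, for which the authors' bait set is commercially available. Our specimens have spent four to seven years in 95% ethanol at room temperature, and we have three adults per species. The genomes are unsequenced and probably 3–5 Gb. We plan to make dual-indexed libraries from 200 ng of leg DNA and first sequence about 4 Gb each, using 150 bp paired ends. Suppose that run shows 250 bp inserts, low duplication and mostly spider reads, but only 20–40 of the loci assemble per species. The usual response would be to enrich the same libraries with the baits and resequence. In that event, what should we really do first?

A locus assembles only when enough overlapping reads cover it, so we should ask whether missing loci mean missing DNA or simply too few reads. With 4 Gb spread over a 3–5 Gb genome, we have roughly 0.8 to 1.3 times coverage, and a little less in practice because the paired reads overlap on 250 bp inserts. Assembly typically needs several times that. Recovering only 20–40 of 420 loci is therefore unsurprising even if every target is present in the library.

Years in ethanol at room temperature could give a similarly poor result through degradation, but we would then expect very short inserts or heavy duplication, and we see neither. Low duplication in a shallow run does not guarantee unlimited complexity, although 200 ng represents tens of thousands of genome copies, which leaves room for inefficient library conversion. Microbial or prey DNA could dilute the targets, but the reads are mostly spider.

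We might also worry that intergenic loci have diverged too far for the baits. However, these loci were already aligned across wolf spiders, our species belong to the same family, and hybridisation tolerates moderate mismatch. Since low depth already explains the shortfall, the run gives us no evidence of divergence. Large, repetitive genomes may lower the on-target fraction, but they also make the alternative expensive: even tenfold shotgun coverage would take 30–50 Gb per species. New extractions from the other adults would fix nothing that we have found to be wrong.

We should go straight to enriching the same libraries with the published baits and resequencing them. I am confident that this is the right first step, and I expect it to recover most of the loci.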